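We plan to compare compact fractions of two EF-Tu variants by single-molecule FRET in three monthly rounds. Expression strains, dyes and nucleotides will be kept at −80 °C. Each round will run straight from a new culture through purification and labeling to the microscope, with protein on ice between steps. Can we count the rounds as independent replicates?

Months of work from freezer stocks raise the question of whether stored material still behaves like fresh, since cold can disable fragile structures invisibly. Certain virophages, small viruses that depend on giant ones, reportedly lose infectivity when frozen as free particles. Labeled EF-Tu has its own trouble: thawing can unpredictably add a population at efficiency 0.9–1 that mimics compact protein.

That requires the protein itself to be frozen. Your freezer holds only strains and reagents, and the protein you measure is made anew each round.

So yes, proceed with three independent replicates. Measure both variants side by side each month, with the usual nucleotide equilibration and controls, and report the three paired differences.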